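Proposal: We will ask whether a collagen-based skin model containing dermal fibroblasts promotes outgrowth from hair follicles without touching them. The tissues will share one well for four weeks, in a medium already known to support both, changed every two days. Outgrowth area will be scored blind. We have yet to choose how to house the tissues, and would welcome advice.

Review: Medium compatibility, the customary objection, is already settled. The harder requirement is keeping migratory cells in place for so long. Any that relocate can mingle with the recipient's own, so fibroblasts spreading around a follicle would be scored as outgrowth, exaggerating the effect while undoing the claim of no contact.

The obvious choice, adjacent 0.4 µm standing inserts, can leave the recipient covered in fibroblasts and matrix within roughly three weeks, by an unknown route. Reports from other laboratories are mixed, so test whichever housing you adopt.

I would try hanging inserts, which avoid a shared floor, although their advantage is unproven. Build the model with fibroblasts that stably express a fluorescent protein, since dyes dilute. Inspect weekly, noting whether outgrowth precedes any labeled arrivals. Include empty recipient inserts, but don't let clean blanks excuse you from examining the follicles. Image each before rinsing, against labeled source and unexposed follicles, and count its outgrowth as native only once it proves free of label.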